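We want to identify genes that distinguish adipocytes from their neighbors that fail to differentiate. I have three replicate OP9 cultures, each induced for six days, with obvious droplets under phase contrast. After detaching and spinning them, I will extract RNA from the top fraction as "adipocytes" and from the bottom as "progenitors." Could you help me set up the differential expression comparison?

Confirm those labels before extracting RNA. Your "progenitor" pellet will probably span all stages, around 7–40 µm with many cells beyond 35 µm, which would undermine the comparison. Although C3H10T1/2, mouse ear mesenchymal and human marrow stromal cultures can produce buoyant adipocytes, OP9 may not, and the reason is unresolved.

Examine both fractions microscopically against an unspun portion before throwing either out. Recover and rinse a floating layer if there is one. If the adipocytes have pelleted, separate large from small cells gently, confirm their droplet morphology, and compare expression between those populations, paired by culture.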